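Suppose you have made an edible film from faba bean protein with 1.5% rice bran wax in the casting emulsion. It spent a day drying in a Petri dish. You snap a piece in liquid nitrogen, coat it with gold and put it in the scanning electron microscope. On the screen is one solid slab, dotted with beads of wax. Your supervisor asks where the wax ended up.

Most of you would answer, "It's dispersed." But you are looking at gold-covered hills and valleys. A waxy zone and a protein zone can break as one surface, so a sandwich could give you that same picture.

You need to give the wax a color. Add Sudan III to it before emulsifying, and repeat the casting exactly. Cut across the film and look by differential interference contrast light microscopy at roughly 200 times. Have a wax-free section alongside, because edges play optical tricks.

Now, where do you look for red? At the top, certainly, since wax floats. Look just as hard at the bottom, because wax can gather against the dish too. Then return to the electron microscope and search several areas of each face, at 1000 to 2500 times, for porous crusts or coated particles.

Red bands plus internal beads mean a partly stratified film. Color throughout, with surfaces that agree, earns the word "dispersed." We have little evidence on how often layers go unseen, which is why you check your own film.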